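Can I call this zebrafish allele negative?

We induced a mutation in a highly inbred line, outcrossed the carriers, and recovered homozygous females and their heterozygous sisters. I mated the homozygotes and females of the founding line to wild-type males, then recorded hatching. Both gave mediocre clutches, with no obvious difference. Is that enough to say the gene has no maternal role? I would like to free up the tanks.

Calling it negative could mistake two different failures for one. Founder eggs might never cleave, while mutant embryos falter later. Repeat with both founders and heterozygous sisters as controls, since sisters show healthy development and founders expose background trouble. Stage timed embryos, find where the founders' embryos stop, and compare all three groups before and after removing that class from each. Look for controls that now agree and mutants that differ from both. This reasoning comes from limited fly evidence, so establish the arrest stage in your own fish. If both defects strike together, you need further outcrossing or rescue.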